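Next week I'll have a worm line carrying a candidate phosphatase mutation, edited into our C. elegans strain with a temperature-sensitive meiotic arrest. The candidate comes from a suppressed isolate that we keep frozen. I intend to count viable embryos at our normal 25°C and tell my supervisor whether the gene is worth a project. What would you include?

A quick negative at 25°C could make you abandon the right gene. Rebuilt suppressors can look nearly inactive there yet rescue when slightly cooler. Only one allele underlies that finding, so test your own.

Unless rescue is already clear, count again near 24.5°C, with unedited parent alongside at both temperatures and a thermometer by the plates. Clearly beating the parent only when cooler makes it a partial suppressor to keep.

If neither works, thaw the isolate, revert the candidate and compare both versions at 25°C. Take on the project if rescue vanishes or clearly drops. Otherwise, choose another candidate.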